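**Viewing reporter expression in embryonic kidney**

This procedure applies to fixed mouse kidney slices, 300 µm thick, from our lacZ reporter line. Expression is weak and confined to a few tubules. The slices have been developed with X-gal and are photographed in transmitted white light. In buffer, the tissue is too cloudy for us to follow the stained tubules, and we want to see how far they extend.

Most people would reach for standard RIMS, and here they would be right. Its iohexol dims fluorescent xanthene dyes such as Alexa Fluor 488, but X-gal leaves a precipitate that is seen by absorption, so there is no fluorescence to protect.

1. Rinse the slices in PBS to remove leftover staining solution.
2. Rock them in full-strength RIMS until transparent, because matching the refractive index reduces the scatter that hides the tubules.
3. Mount in RIMS with a spacer to prevent crushing, and photograph as usual.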